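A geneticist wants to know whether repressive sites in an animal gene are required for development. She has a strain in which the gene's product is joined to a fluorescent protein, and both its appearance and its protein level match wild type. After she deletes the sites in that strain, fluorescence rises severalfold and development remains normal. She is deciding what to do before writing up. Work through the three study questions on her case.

She should repeat the exact deletion in untagged animals, using them for phenotype and the tagged animals for expression.

Question 1: Why is her present result insufficient?

Answer: Defects depend on total activity. Her checks show only that the fusion is normally abundant and active enough for ordinary development. If each molecule is somewhat weakened, a severalfold excess may remain harmless where the same excess of native protein would not.

Question 2: What should she compare?

Answer: She should divide tagged mutant fluorescence by tagged parent fluorescence, subtracting background first and matching stage and cell type. She should then verify by RT-qPCR that the edit affects mRNA similarly in each background, and grade defects in all four lines. Stronger defects without the tag point to interference.

Question 3: What would justify phenotyping tagged animals in future?

Answer: A moderate allele would have to behave alike in both backgrounds. A severe one is uninformative, because a huge excess can overcome a weak fusion's shortfall. Evidence on how widely masking occurs is thin, so each fusion needs its own check.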